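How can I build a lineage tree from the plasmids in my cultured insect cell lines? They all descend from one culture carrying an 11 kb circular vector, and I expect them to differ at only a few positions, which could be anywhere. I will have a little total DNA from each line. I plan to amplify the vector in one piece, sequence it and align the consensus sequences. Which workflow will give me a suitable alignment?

The detail that matters is that your few informative positions could be anywhere. Standard whole-plasmid PCR uses outward primers, which omit any gap between them and overwrite their own sites. Lines differing only there would look identical in your tree.

With PrimeSTAR GXL on circles of about 8–11 kb, a close inward pair gives its short product and also the whole circle plus the overlap. That long molecule has no gap and yields an accurate consensus.

1. Design inward primers at non-overlapping sites in unique sequence, with 5′ ends about 130 bp apart. Design an outward pair for comparison.
2. Make 10 µL reactions containing 1× GXL buffer, 0.25 U enzyme, 200 µM dNTPs, 0.25 µM of each primer and 2–4 ng DNA. Test both pairs on a dilution series first.
3. After 30 seconds at 98°C, run 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes.
4. If neither pair gives a long band, check the template and try longer extension. If only the outward pair does, use it and read its sites and gap with a separate short PCR.
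5. Otherwise, purify the upper inward band from a 0.7% agarose gel and sequence it.
6. Assemble de novo and merge the contigs into one circle, counting the overlap once. Rotate all the circles to the same starting base and strand before aligning.

Each primer site occurs once as primer sequence and once internally. Whether the internal copy preserves a variant that mismatches the primer isn't established. You can try trimming terminal primer sequence, but confirm those positions independently before they influence a branch. Also, integrated tandem repeats give the long band too, so it won't prove that the vector is still circular.

If the inward pair gives your 11 kb band, use it for every line and build the tree from those complete assemblies.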